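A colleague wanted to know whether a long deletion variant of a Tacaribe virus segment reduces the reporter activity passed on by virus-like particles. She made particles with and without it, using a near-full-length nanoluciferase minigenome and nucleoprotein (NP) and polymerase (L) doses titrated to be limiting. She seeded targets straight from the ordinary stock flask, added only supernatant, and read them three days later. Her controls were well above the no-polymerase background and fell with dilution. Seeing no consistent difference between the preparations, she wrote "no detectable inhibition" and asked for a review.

Target signal depends both on how much minigenome arrives and on how much replication machinery is there to copy it. When targets are supplied with extra NP and L, a defective genome's inhibition can largely disappear, probably because the genomes no longer have to compete. A negative result from such cells would need repeating in untransfected ones.

Her targets, however, came from the stock flask and received nothing but supernatant. They had no extra NP or L to conceal an effect. Her controls also show that the signal was measurable and responded to particle input, so neither background nor a plateau explains the similarity.

The ordinary analysis is therefore right. For each independent preparation, she should divide the signal with the variant by the signal without it, then report the average ratio and its confidence interval. The interval shows how large an effect could have been missed. Her conclusion stands for this variant, minigenome and reading time, and there is no reason to repeat the work with different targets.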